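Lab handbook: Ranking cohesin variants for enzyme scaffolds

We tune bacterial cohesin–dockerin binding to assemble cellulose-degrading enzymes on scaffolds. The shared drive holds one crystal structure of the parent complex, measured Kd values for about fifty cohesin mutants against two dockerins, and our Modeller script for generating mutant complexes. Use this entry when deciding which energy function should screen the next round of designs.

1. Build about 20 models per variant, including the parent, with both Modeller and Rosetta, holding template and minimization constant. This matters most, because one builder's shared errors can make a good function look useless despite repair and averaging.
2. Run several fast functions on both sets, each with its normal preparation. Correlate per-variant means with RT ln Kd, so every combination faces the same test.
3. Plot correlation against models averaged, bootstrapping the models, and add more if it still climbs. Check pairwise heavy-atom RMSD, since near-identical models add little.
4. Inspect each dockerin separately, because partner-specific offsets can reverse a pooled correlation.
5. Repeatedly correlate two copies of the measured energies, each with Gaussian assay error added, to learn what noise allows.
6. Pick builder and function together by bootstrapping over mutants, then verify on withheld mutants, since selection flatters the winner. Evidence for the builder effect comes from one antibody system, so this also checks whether it applies to cohesins.
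7. Express many varied designs, because single predictions often miss. Mutants that change binding orientation may need docking.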